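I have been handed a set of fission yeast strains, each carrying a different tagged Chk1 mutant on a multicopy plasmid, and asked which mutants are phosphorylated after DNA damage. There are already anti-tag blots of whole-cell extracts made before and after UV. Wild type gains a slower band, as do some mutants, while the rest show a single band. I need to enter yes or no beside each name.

Writing "no" for every single band could mislabel phosphorylated mutants. Only a small fraction of multicopy Chk1 shifts, and a mutation can make that fraction invisible even while wild type shifts nearby. I will accept the clear induced shifts. For the rest, I will immunoprecipitate the tag from about 10 mg of extract protein, with and without UV, and blot for both phospho-S345 and the tag. Any reproducible induced phospho-band means yes. I will enter "no detectable S345 phosphorylation" only if that band is absent, recovery is comparable to wild type, wild type responds, and S345A and empty vector give no phospho-signal.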